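A fluorescent reporter in gene editing is meant to count corrected cells. If it has its own promoter, however, it can shine while the repaired gene yields almost no protein, possibly because one promoter suppresses the other. In general, an indicator that can be satisfied without the desired outcome tends to exaggerate success.

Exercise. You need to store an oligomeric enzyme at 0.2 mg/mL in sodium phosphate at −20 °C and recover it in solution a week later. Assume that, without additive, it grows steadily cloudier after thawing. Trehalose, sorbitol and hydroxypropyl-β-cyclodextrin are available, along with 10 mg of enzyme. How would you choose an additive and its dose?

Solution. The tempting criterion, that light scattering stops rising, can be met without saving anything. It corresponds to the reporter, and dissolved enzyme corresponds to the corrective protein. The mechanism differs: damage occurs before recording begins, and the largest particles dominate scattering, so arresting their growth flattens the trace. You could therefore choose far too little additive. Gene editors can rewire their reporter, but you need another measurement.

Flatness is no evidence of even partial rescue, and doses cannot safely be borrowed. Cyclodextrin below 1 mM benefits one antibody, while one enzyme needs 75 mM to stay fully soluble.

Freeze each additive at doses from 0.1 mM upward, reaching about 100 mM for cyclodextrin and a few hundred for the others. Thaw, ultracentrifuge, and calculate the precipitated fraction as 1 − A/A₀, where A is the remaining absorbance and A₀ that of never-frozen enzyme. Rank the additives on this fraction and take a dose at which it reaches zero.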